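Living things respond to our probes, often without looking ill. Take secretion from endothelial cells. An antibody added to reveal the released protein also holds it at the exit. Add a drug that disrupts actin, and granules fuse with each other far more than with either alone, probably because membrane retrieval stalls.

Now take paired recordings from rat hippocampal neurons. The traces can be immaculate, yet reveal far fewer connections than optical methods do. Possibly the approaching pipettes spill nucleotides that quieten synapses. In both examples, even the controls may have been treated.

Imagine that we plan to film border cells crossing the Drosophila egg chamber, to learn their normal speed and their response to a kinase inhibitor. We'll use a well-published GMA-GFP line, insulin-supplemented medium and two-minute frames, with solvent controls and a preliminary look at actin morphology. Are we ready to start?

Notice that no group moves without something bound to its engine. GMA-GFP could lower the baseline, as the pipettes seem to, or modify the drug's effect, as the antibody does. We might report sluggish migration as normal. For border cells that is a suspicion, but our morphology check cannot dismiss it.

Here is why. In pupal fat body cells with Lsp2-Gal4, GMA-GFP alters speed despite its history in those cells, and without the bundles and circles that accompany slowing by Utrophin-GFP. There you should use LifeAct-GFP, which produces no significant change.

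A new tissue needs a new comparison. Track nuclear mCherry alone, with GMA-GFP and with LifeAct-GFP, matching driver and frame interval, both with and without inhibitor. Start the main experiment once a reporter shows acceptable speed bias and normal actin dynamics.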